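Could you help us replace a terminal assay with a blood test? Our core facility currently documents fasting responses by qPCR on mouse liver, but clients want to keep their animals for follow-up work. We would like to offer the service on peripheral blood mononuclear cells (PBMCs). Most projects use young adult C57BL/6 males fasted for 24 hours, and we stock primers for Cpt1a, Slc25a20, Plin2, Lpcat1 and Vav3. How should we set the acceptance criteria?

Base acceptance on decreases in Srebf1, Insig1 and Scd1. Falling insulin represses this SREBP-1 lipid synthesis pathway, and the three genes move the same way in liver and PBMCs.

Your stocked primers could fail good samples. Although the PPARα targets rise in fasting human PBMCs, mouse PBMCs show no clear rise in Cpt1a or Slc25a20, and Plin2 falls. Lpcat1 and Vav3 do not repeat their liver increases either.

Evidence is limited and laboratories report mixed results, so qualify the service with a pilot:

1. Bleed fed mice two hours after lights-on. Repeat at that hour about a week later, after the 24-hour fast.
2. Confirm lower glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss.
3. Check that fed expression leaves room to measure a decline.
4. Calculate ΔCt as target Ct minus mean reference Ct, then ΔΔCt as fasted minus fed ΔCt.
5. Look for 2^(−ΔΔCt) below one across the group for all three genes, and set numerical limits from your pilot.

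Revalidate whenever a client changes sex, strain, diet or fasting duration.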